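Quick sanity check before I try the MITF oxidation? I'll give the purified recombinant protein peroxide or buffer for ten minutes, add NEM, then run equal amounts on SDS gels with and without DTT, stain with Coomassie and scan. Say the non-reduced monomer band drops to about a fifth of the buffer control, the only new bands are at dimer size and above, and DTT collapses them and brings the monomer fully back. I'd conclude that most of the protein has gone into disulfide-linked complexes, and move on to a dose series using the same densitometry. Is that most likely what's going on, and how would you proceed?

The conclusion depends on whether the missing monomer really moved into disulfide-linked species, so I want to consider where else it could have gone. Peroxide might cause fragmentation, irreversible crosslinks such as dityrosine, or loss of protein onto the tube. Full recovery of the monomer with DTT argues against all of these, and against permanent damage that weakens Coomassie binding.

An intramolecular disulfide could also shift protein out of the original band reversibly. I would expect that to produce a band near monomer size, often running slightly faster, whereas the only new bands here are at dimer size and above. MITF does dimerize through its helix-loop-helix and leucine zipper region, but that noncovalent association should come apart in SDS and would not readily explain dependence on both peroxide and DTT. Disulfides forming during sample preparation are a small concern given NEM in the usual excess and a matched buffer control.

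As for the amount, Coomassie avoids the transfer and epitope problems that can exaggerate monomer loss on a western blot. Large complexes may enter the gel poorly, but measuring the remaining monomer does not require recovering them. A fall to a fifth is also too large for modest staining differences to overturn the word most.

So yes, I think it very likely that most of the MITF would be in disulfide-linked complexes, roughly four fifths of what originally ran as monomer, whether by linking existing dimers or by joining new partners. I would go ahead with the dose series, keeping the ten-minute exposure and NEM step the same and the loading within the linear range of the stain. At each dose, I would express non-reduced monomer relative to its matched DTT lane and compare that fraction with the buffer control.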